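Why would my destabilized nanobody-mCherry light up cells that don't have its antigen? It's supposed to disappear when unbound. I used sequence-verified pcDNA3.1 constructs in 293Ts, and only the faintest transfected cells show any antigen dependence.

You're most likely making the fusion faster than the cells can degrade it. The CMV promoter is strong, and 293Ts replicate pcDNA3.1 through its SV40 origin, which fits with only the faintest cells behaving.

Try 5-, 20- and 100-fold less nanobody plasmid, keeping antigen constant and making up the DNA with empty vector. Include a separate transfection marker and compare with and without antigen at 24 hours. If the window stays narrow, use a UbC, miniCMV or PGK promoter, or low-copy lentivirus. Even a moderate promoter such as EFS may outpace degradation. The best level depends on the fusion, so test for nearly dark cells without antigen and a usable signal with it.

If background persists at low expression, blot for mCherry. A band near 27 kDa suggests free mCherry from cleavage or internal initiation, so change the linker and remove its start codon. Bright puncta suggest aggregation or lysosomal accumulation of mCherry, in which case try mEGFP.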